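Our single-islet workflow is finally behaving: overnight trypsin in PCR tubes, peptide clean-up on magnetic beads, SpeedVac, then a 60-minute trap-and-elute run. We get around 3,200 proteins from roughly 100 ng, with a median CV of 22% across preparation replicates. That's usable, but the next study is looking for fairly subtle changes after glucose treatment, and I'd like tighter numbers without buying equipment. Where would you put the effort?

I'd try dropping the bead clean-up and SpeedVac. Both cause variable losses at 100 ng, and your trap already desalts. First, inject one pooled digest five times: a CV near 10% points to preparation, while one near 20% means starting with step 3.

1. Digest in 10 to 20 µL with 0.015% dodecyl maltoside to limit adsorption, then acidify, spin and inject, ideally from the same vessel. If your lysis uses SDS or Triton, replace it with dodecyl maltoside and heat, or use protein-level SP3.
2. Standardise handling. Wash islets free of albumin, transfer them in a fixed small volume, add trypsin from a master mix in at least 2 µL, and use a heated lid.
3. Use DIA if you aren't already, aiming for eight to ten points across each peak, and check spray stability.

If the beads have to stay, elute in a small aqueous volume and inject without drying. With carboxylate beads, also try adding 0.01 to 0.1% polyethylene glycol (equal parts PEG 200, 400, 600, 3000, 4000 and 8000) before binding. It can offset losses, especially of hydrophobic peptides, probably by limiting adsorption. Traces remain, so keep the trap. Better recovery may not tighten CVs, so test with and without it.

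Compare the old and new workflows on six aliquots each of pooled islet lysate, judging CVs on the same proteins. Around 15% is a reasonable target.

For the glucose study, islet variation may dominate. Use five to ten size-matched islets per condition from each animal or donor, randomise preparation and run order, and analyse it as a paired design with animals or donors as the replicates.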